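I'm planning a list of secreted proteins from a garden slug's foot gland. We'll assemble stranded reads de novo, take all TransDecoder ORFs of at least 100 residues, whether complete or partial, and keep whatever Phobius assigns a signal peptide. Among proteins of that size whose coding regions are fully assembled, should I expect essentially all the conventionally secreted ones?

Having the whole sequence doesn't tell you where it begins, and your filter assumes that you know. A search for something at an end can fail through excess sequence as well as through missing sequence.

TransDecoder may pick too early a start or, with no in-frame stop in the way, translate from the transcript's edge. The real signal peptide then sits further in, and Phobius can score it as a transmembrane helix. Expect an undercount, though I can't say how large.

Before dropping a negative, see whether it has a helix starting in the first 70 or so residues (that limit is a guess). If so, trim to the nearest methionine upstream of the helix and resubmit it to Phobius. Keep it if a signal peptide appears and homologs support the start. To estimate what you would have lost, divide the rescues by the sum of rescues and first-pass positives.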